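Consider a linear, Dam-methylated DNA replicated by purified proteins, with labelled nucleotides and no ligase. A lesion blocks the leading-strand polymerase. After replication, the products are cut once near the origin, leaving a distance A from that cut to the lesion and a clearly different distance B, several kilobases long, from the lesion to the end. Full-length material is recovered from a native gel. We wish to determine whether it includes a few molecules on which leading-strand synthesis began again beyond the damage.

Restart after a gap of length g produces two nascent strands, of lengths A and B − g. A duplex-specific enzyme cutting at distance d beyond the lesion spares this daughter when its site lies within the gap, roughly when d < g. DpnI removes unreplicated DNA.

If all other daughters were cut, the smallest d would be best. However, lagging-strand daughters can resist at about 20 nt, for uncertain reasons. Thus, resistant signal = surviving restart + surviving lagging-strand daughters + background labelling.

Adding cuts out to about 85 nt removes most of the second term, while longer restart gaps persist. That distance comes from qualitative yeast evidence, so compare cumulative digests at approximately 20, 50 and 85 nt.

Both daughter types are duplex far downstream, so cutting there cannot distinguish them. Their strands can. Run native then denaturing dimensions, and select the shortest window retaining A and B − g without Okazaki fragments. Require both strands to depend on the lesion and on origin firing. Since shorter gaps are lost, recovered restart ≤ true restart.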